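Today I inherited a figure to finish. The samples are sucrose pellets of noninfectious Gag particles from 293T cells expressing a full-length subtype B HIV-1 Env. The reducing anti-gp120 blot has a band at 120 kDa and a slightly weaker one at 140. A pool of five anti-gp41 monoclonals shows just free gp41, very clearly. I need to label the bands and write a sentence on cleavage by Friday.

I could bracket both bands as gp120, but nothing shows that these five antibodies detect precursor. Pools can miss it despite clear gp41 staining, and 140 kDa is plausible for gp160. My provisional label is therefore "putative uncleaved gp160."

My main job is a blot for the membrane-proximal external region. After checking our clone for the epitope, I'll use 2F5 at 2 µg/ml, with Gag-only particles and known gp160 as controls. I'll take even dim specific staining seriously if it marks only the upper band. I won't trust a negative unless comparably loaded gp160 appears.

I'll also treat denatured, reduced pellet with PNGase F. After full digestion, anti-gp120 should find products around 60 and 90 kDa for a mixture, or just 60 for glycoforms. GNA lectin at 2 µg/ml should favor the upper band if it is immature precursor.

This interpretation has a narrow evidence base, so even with agreement I'll write "probably a mixture of cleaved and uncleaved Env." Pellets include vesicles, so I can't place the precursor on particles.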